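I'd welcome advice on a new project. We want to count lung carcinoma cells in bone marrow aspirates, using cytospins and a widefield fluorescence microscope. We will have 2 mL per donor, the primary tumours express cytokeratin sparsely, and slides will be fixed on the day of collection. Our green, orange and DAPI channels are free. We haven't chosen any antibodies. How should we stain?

Start from the fact that you will identify cells by something they may have very little of. Every detection method has a floor, and one that serves for plentiful targets can turn "less" into "none". An antibody that identifies a receptor variant on donor immune cells can barely stain engineered cells carrying that very variant, probably because they display much less receptor.

Your scarce target is cytokeratin, so an ordinary stain could make involved marrow look clear. In blood preparations in microwells, pooled direct conjugates can overlook about 90% of weakly expressing cells. I suspect a similar problem on cytospins, though its size is unknown.

Buy for brightness, which isoform coverage alone won't ensure. After permeabilising, and with Fc block present, give the slides 30 minutes with unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL. Wash three times and give them 20 minutes with IgG1-specific Alexa Fluor 488 secondary at 10 µg/mL, DAPI and CD45-PE. Choose an IgG2a CD45 clone such as 5B1, so the secondary ignores it. Test direct and indirect staining on marrow spiked with a dim line, and set thresholds using unspiked marrow and slides without cytokeratin primaries.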